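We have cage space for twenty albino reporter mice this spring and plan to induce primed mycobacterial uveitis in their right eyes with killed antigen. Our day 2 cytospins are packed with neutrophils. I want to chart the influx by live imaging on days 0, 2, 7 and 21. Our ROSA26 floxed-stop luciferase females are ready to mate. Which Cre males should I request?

Most people would request MRP8-Cre (S100A8-Cre) to match those cytospins. Yet with that driver, an eye that glows after removal can look like its healthy partner in the living mouse. Request LysM-Cre, accepting a broader myeloid readout for better contrast.

The head gives off considerable light, and the amount changes between visits, so score each day as (right eye flux − left eye flux) / crown fur flux. This recommendation has only modest evidence behind it. Before committing all twenty mice, verify in a few that day 2 scores exceed both day 0 and sham scores.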